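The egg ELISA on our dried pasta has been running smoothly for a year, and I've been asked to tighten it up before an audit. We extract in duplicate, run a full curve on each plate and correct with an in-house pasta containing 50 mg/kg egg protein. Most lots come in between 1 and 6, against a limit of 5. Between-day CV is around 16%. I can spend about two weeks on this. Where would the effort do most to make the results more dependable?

Put the effort into control pastas bracketing 5 mg/kg. Your correction comes from material at ten times the limit, and egg recovery from processed food can be much lower at trace levels. In baked goods the gap can be about twofold, and if your pasta behaves similarly, a lot reported at 3 could really contain 6. Drying may have less effect, so measure it. A year of steady results wouldn't reveal this bias. A 16% between-day CV is reasonable for this assay, so I wouldn't chase that first.

I'd use the two weeks like this:

- Spend days 1 to 3 making a blank and pastas at about 1, 2.5, 5, 10 and 25 mg/kg egg protein, plus a separate 5 mg/kg control batch. Add diluted egg in the dough water, dry as in production and calculate levels on the finished weight. Mill finely and check homogeneity on ten portions of the control batch.
- On days 4 to 8, run duplicate extractions of each level alongside the 50 mg/kg control, on five separate days, with two analysts and two kit lots if possible. Check that your quantification limit supports reporting down to 1.
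- Use the last two days to compare recoveries, estimate uncertainty at 5 and write the decision rule.

If recovery is similar throughout, you have evidence for your current correction, and an established mean factor avoids adding one control's daily noise to every result. If it differs, interpolate between the neighbouring levels, without extrapolating below the lowest, and recalculate recent lots, including apparently comfortable passes. Either way, chart the independent 5 mg/kg control on every plate.

The decision rule matters because a 16% CV implies roughly ±1.6 mg/kg at the limit, at 95% confidence, before recovery uncertainty. Once the correction is verified, you might release below about 3.5 and hold higher results for fresh extractions on another day, agreeing beforehand how those are averaged and judged. Until then, hold lots that would fail if recovery were half what you assume.

If you can't make pasta in time, blend your control with egg-free pasta, one part to nine. That checks low-level extraction and measurement, but it won't reveal concentration-dependent losses during drying, so it can't validate your correction.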